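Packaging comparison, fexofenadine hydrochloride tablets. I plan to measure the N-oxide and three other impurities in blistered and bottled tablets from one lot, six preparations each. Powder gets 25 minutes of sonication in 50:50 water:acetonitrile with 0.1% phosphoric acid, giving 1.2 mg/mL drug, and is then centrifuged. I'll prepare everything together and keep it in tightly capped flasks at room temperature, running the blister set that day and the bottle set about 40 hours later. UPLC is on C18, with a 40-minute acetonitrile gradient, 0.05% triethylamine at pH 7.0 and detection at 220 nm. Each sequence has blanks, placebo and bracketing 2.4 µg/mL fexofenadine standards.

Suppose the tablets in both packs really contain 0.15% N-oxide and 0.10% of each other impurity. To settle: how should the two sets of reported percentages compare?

Let's start with the awkward part: pack type is tied to waiting time, so anything happening in the flask will look like a packaging effect. What could the acid do? Fexofenadine has tertiary and benzylic alcohols that can dehydrate, but we're at roughly pH 2 to 2.5 and room temperature. We'd need around 0.02% conversion to a measured impurity to notice, and that chemistry generally needs stronger acid or heat. There is no ester or amide to hydrolyse, and the N-oxide should sit as its stable protonated form.

Could we make extra N-oxide? Excipients can bring peroxides, and sonication can generate traces. But oxidation needs the amine's lone pair, and our acid keeps that nitrogen almost entirely protonated, so here the diluent protects us. Both sets also get the same sonication, while triethylamine and pH 7 meet the sample only during its run.

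What about the flasks themselves? Tight caps limit evaporation, half acetonitrile discourages adsorption, and fresh bracketing standards cover detector drift between days.

So we should expect the sets to agree within ordinary analytical scatter, at about 0.15% N-oxide and 0.10% of each other impurity. Any response-factor bias would be shared, and the 40-hour wait should not create a packaging difference.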